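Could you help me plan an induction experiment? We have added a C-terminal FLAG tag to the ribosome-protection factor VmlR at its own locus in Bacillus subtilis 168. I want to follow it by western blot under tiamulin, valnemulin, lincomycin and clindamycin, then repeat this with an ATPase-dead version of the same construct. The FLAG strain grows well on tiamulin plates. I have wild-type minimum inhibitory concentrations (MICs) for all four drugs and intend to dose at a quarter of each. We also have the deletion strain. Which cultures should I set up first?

The resistance lost to a tag depends on the drug. It can be nothing for one compound and eightfold for a close analogue, so growth on tiamulin cannot vouch even for valnemulin. Your planned doses could exceed the FLAG strain's MIC.

1. Start by measuring MICs for wild type, the FLAG strain and the deletion side by side on all four drugs. This matters most, so save wells by tailoring each strain's range and keep every drug.

2. Expect the FLAG MIC to equal or fall below wild type. Run twofold dilutions from the deletion's MIC to twice the wild-type MIC. If wells are scarce, centre about fourfold below wild type and reach at least 32-fold below.

3. For each drug, calculate loss as wild-type MIC divided by FLAG MIC, and retained protection as FLAG MIC divided by deletion MIC. Believe a single twofold step only if it repeats.

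4. Keep the strain if it retains clear protection on all four, even with some loss. Eightfold above the deletion is a rough guide, though not a validated cutoff. Redesign the tag if any MIC approaches the deletion's, or if you need native activity.

5. Set doses from the FLAG MICs. Run growth curves and blots across a series for each drug, reaching below 1% of its MIC. Induction can peak at a few percent of the MIC and fade as growth is inhibited.

6. Compare the ATPase-dead mutant with the FLAG strain, or you will blame the mutation for the tag's effect. Report the tag's cost for every drug.

An impaired protein may also shift the induction curve, so check transcript levels in wild type if you want to describe native dose dependence. How often analogues disagree is poorly known, but step 1 will settle it for your construct.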